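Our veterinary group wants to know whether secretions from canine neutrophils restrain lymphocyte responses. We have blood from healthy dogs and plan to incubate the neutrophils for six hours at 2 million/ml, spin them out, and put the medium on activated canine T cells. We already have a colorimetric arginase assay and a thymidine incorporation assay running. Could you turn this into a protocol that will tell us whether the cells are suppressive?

The most valuable change is to collect medium over three days, because harvest time can decide the direction of your answer. Human neutrophils release a small T cell stimulant within minutes, while suppression by their arginase takes about 48 to 72 hours of conditioning to prevail. Medium from the first day can raise proliferation severalfold despite high enzyme activity. That evidence comes from one laboratory, and dogs may differ in both activities, so test the pattern directly.

1. Seed neutrophils at 0.25, 1.25 and 5 million/ml in medium containing 150 µM arginine and dialyzed serum. Sparse cultures may never remove enough arginine to suppress.
2. Prepare each density with and without 1 mM nor-NOHA. Add it at seeding, since later inhibition cannot restore lost arginine.
3. Collect cell-free medium from separate wells at 30 minutes and 24, 48 and 72 hours.
4. Measure arginine at collection and after T cell culture, remembering that dividing T cells consume it too. Your colorimetric assay shows only what the enzyme can do under optimized conditions.
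5. Activate T cells in each sample for 48 hours, then pulse with labeled thymidine for 16 hours. Include ordinary medium, inhibitor-only and arginine-free controls.
6. Divide counts by the same dog's activated medium control. Confirm ratios above one by dye dilution.
7. Read the inhibited series as the available stimulation, and its distance from the uninhibited series as the arginase effect.
8. Verify any suppression by adding 500 to 1,000 µM arginine. If a stimulant is present, rescue should exceed control.
9. Repeat the key conditions with complete serum, because the unidentified stimulant might replace a nutrient lost in dialysis.

Report the time and density at which the uninhibited ratio falls below one, if it does. A six-hour sample alone could miss suppression entirely.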